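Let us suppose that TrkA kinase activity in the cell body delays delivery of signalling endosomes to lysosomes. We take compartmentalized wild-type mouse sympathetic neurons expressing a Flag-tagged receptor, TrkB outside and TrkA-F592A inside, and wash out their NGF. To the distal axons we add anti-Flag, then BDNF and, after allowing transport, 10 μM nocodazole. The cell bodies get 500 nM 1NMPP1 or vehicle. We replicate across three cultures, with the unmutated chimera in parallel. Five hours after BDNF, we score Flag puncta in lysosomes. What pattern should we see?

The chimera separates the labelled receptor from the neuron's own TrkA. Its TrkB ectodomain responds to BDNF, while F592A makes its TrkA kinase sensitive to 1NMPP1. Applying the inhibitor only to cell bodies allows activation, internalisation and departure from distal axons to proceed, so the comparison concerns what happens after arrival.

One concern is that endogenous TrkA, which resists 1NMPP1 at this dose, could keep signalling and mask the effect. It would need substantial activation to do so. BDNF is not an effective TrkA ligand, NGF has been washed out, and these sympathetic neurons express very little TrkB. BDNF can bind p75, but that does not supply TrkA kinase activity and is common to both arms. Residual signalling from earlier NGF should be fading, and is unlikely to substitute for the kinase on the labelled endosomes.

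Nocodazole could also interfere, since delivery to lysosomes depends partly on microtubules. Here, however, it is confined to the distal compartment and added after transport has occurred. With fluidic isolation maintained, it cuts off further arrivals while leaving somatic trafficking largely intact, giving a better-defined cohort of receptors to follow.

Under the hypothesis, F592A neurons given 1NMPP1 should show a higher fraction of somatic Flag puncta in lysosomes at five hours than those given vehicle, in which more receptor should remain in non-lysosomal endosomes. The unmutated chimera should show the lower, vehicle-like fraction with or without the drug, arguing against an off-target effect. Initial arrival should be similar across conditions, although faster degradation may leave fewer total puncta in inhibited cells, making the lysosomal fraction the more useful measure. An increase confined to the inhibited F592A group would support the idea that kinase activity in the cell body delays lysosomal delivery.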